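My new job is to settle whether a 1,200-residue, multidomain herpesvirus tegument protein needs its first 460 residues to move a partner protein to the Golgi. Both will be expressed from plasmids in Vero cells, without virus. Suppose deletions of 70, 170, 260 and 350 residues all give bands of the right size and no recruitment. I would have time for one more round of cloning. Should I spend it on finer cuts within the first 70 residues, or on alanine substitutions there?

Both options assume that the first 70 residues supply something recruitment needs, and I would not know that yet. Four nested cuts could be four proteins with the same defect. A herpesvirus tegument protein can keep partial function after a long deletion even though shorter ones abolish it. That rests on one construct and is unexplained, so I won't count on it for recruitment.

Still, my cloning round should go to deleting all 460 residues, with a second, nearby boundary in case the first protein fails to accumulate. I will run two independent clones beside wild type, empty vector and the 70-residue deletion, and blot them. I will score recruitment as a percentage of wild type even if my protein's own distribution looks odd. If it is present but inactive, I will try another endpoint and check folding or partner binding.

Reproducible recruitment above background would make me call the region dispensable in this assay and quote the percentage. I will move on to fine mapping only if the remainder accumulates, appears folded and fails both endpoints.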